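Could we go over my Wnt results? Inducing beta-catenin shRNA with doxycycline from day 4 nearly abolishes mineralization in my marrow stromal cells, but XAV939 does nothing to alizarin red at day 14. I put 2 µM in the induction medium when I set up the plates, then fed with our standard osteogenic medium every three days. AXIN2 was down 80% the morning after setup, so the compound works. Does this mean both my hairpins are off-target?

No, the two experiments tested different time windows. As described, XAV939 went in only at setup, so your first feed removed it on day 3, before the knockdown even started. Its effect is reversible, and the AXIN2 result only shows that it was working on day 1. Two independent hairpins agreeing also favors an on-target effect.

For the next run, I would do the following:

1. Add fresh 2 µM XAV939 at every feed, ideally every two days. Compare days 0 to 3, 4 to 14 and 0 to 14 against matched DMSO.
2. Measure AXIN2 around days 7 and 14, just before feeding, in both drug and knockdown wells to see whether suppression is sustained and comparable.
3. Include a non-targeting hairpin with and without doxycycline, which can itself affect mineralization.
4. Count nuclei in parallel wells, since cell loss also reduces alizarin red.

If treatment from day 4 blocks mineralization, the discrepancy is resolved. If it doesn't despite sustained AXIN2 suppression, the hairpins could still be on-target, because knockdown also depletes beta-catenin at cadherin junctions, which XAV939 largely spares. Rescue with shRNA-resistant beta-catenin would then be the deciding test.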